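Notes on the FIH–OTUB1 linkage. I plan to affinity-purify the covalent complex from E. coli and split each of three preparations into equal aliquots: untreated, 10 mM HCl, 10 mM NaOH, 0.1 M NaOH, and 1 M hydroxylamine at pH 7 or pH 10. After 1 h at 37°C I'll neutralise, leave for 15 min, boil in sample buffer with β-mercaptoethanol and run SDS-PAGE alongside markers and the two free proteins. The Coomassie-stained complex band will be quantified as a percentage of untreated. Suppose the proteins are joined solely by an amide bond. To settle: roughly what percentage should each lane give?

My starting point is that an amide link should survive all these treatments, whereas esters and thioesters are vulnerable to alkali and hydroxylamine. But I am measuring intact complex, which also requires several hundred backbone bonds to survive. One cut almost anywhere moves a molecule out of the band.

Could that matter within an hour? It should be negligible in 10 mM HCl or neutral hydroxylamine, and small in 10 mM NaOH. However, 0.1 M NaOH is near pH 13, where backbone cleavage and β-elimination followed by cross-linking become appreciable. Damage at just 0.1% per residue across roughly 650 residues would remove about half the band.

Alkaline hydroxylamine also cleaves Asn–Gly bonds, which FIH contains. These conditions are milder than a preparative digest, but 10–25% cleavage at each of two sites would leave only about 55–80%. Neutralising cannot reverse either kind of damage.

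So, as rough estimates, I expect 100% untreated, 95–100% with 10 mM HCl, 85–100% with 10 mM NaOH and 90–100% with hydroxylamine at pH 7. I expect real losses in the other two lanes despite the amide link, leaving perhaps 30–70% with 0.1 M NaOH and 50–80% with hydroxylamine at pH 10, although those figures need measuring. I would put both free proteins through every treatment and compare the complex's survival with the product of their surviving fractions. Fragments and smearing would indicate general protein damage, whereas cleavage of the link should release both full-length partners.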